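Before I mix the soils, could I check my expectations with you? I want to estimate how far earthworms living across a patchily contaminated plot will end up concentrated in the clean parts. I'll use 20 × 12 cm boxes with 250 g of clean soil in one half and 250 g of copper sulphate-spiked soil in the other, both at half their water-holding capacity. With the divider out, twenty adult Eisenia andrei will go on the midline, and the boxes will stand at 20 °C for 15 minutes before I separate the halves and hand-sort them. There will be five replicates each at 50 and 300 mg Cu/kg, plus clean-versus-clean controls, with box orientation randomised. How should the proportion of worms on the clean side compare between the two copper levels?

I'd expect close to half the worms on the clean side at both copper levels, with perhaps a slight excess at 300 mg/kg, because 15 minutes is too short for them to sort themselves.

Worms dropped on the surface spend the first several minutes untangling and burrowing away from the light, mostly wherever they happen to be. Some may recoil from the stronger copper on contact, but the distribution you want develops as they move through the soil, meet both halves and stay longer in the better one. That takes hours, which is why the standard avoidance test runs for 48. Your counts would mainly record where they first dug in, and the controls would look reassuringly even regardless.

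I did wonder about the midline release, since worms in a plot start out within one patch or another. Given time, though, an adult can cross a 20 cm box repeatedly, so its starting point should matter little. The midline also favours neither side, so I'd keep it.

Leave the boxes for 48 hours under ventilated lids, then reinsert the divider before sorting. I would then expect a large majority on the clean side at 300 mg/kg and weaker avoidance at 50, depending on how strongly your soil binds copper. That gives you their settled preference, although worms in patches metres wide would redistribute more slowly.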